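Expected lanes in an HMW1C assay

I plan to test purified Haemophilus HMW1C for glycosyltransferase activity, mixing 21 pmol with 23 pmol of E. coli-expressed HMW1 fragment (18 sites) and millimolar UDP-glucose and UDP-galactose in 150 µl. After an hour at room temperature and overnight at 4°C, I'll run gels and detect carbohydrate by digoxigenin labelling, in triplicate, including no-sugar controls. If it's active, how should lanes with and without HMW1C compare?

Your comparison depends on the fragment starting without sugar, and it should, because ordinary laboratory E. coli lacks an HMW1C-type glycosyltransferase. Provided the fragment was expressed without HMW1C, its sites will be free. HMW1C uses UDP-hexoses directly, with no lipid carrier, and unreacted sugar will separate from the protein on the gel.

Sensitivity should be adequate too. You have roughly a microgram or more of fragment, with about 400 pmol of sites, so even partial modification should be visible if you load a reasonable share.

One thing I'd consider is signal from HMW1C itself, since it is nearly equimolar with the fragment and such enzymes can glycosylate themselves. To mislead you, it would have to both comigrate and rival an 18-site acceptor in staining. That is unlikely to explain a strong band, and a lane with enzyme and sugars but no fragment would check it.

If the enzyme is active, expect a clear digoxigenin-positive band at the fragment's position with HMW1C plus sugars, and little or no signal there without HMW1C or without sugars. A protein stain should show similar amounts of fragment throughout, perhaps with a slight upward shift in the complete reaction, since each hexose adds only 162 Da.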